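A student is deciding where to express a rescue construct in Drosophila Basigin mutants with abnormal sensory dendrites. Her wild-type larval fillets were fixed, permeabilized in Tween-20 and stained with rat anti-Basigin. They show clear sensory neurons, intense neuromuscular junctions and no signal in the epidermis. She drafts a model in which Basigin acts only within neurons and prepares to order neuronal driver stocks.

**1. Do her images justify leaving out an epidermal driver?**

They do not. Epidermal Basigin can be undetectable in tissue fixed before staining, however strongly the neurons and junctions label. Those structures are misleading positive controls for the epidermis.

**2. What should she do before choosing stocks?**

She should reverse the order. Unfixed fillets receive primary, initially 1:100 in detergent-free saline, for 15 minutes at room temperature. Three 3-minute PBS rinses and 18 minutes in 4% paraformaldehyde follow. Blocking, secondary incubation and washes still use Tween-20, which this antibody reportedly requires instead of Triton X-100. Fixed-first and no-primary controls are imaged at matching settings.

**3. How would labeling at epidermal borders and along dendrites change her design?**

She should then attempt rescue separately in epidermis and neurons, since either could supply the protein beside a dendrite, and location alone does not establish function. The staining evidence is qualitative, and antibodies can cluster proteins on live cells, so she should also confirm the distribution with GFP protein traps.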